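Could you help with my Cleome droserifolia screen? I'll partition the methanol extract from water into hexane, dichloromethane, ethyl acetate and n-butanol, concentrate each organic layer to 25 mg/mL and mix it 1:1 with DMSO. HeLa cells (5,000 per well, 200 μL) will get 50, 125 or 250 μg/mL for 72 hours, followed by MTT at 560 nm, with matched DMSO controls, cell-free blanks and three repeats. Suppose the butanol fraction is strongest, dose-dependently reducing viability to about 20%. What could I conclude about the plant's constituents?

You could not yet conclude anything about the constituents, because the butanol itself could produce this result.

As written, you concentrate each layer without drying it, so your stock is 12.5 mg/mL in roughly half extraction solvent and half DMSO. Reaching 250 μg/mL takes 4 μL per 200 μL well, which adds about 1% n-butanol, or roughly 110 mM. The lower doses add roughly 22 and 55 mM. Over 72 hours, that range can substantially inhibit or kill HeLa cells, and because solvent rises with extract, it would give a convincing dose response.

It could also explain the ranking. Hexane, dichloromethane and ethyl acetate evaporate readily at 37°C, whereas butanol boils at about 118°C and stays dissolved in the medium much longer. Your DMSO controls contain no butanol, and cell-free blanks only correct for colour or direct MTT reduction.

Dry every fraction to constant weight, redissolve in DMSO and repeat at a constant final DMSO concentration, ideally 0.5% or less. Include a plant-free partition processed identically. If the dried butanol fraction still lowers viability, you would have evidence for fairly polar cytotoxic or growth-inhibiting constituents.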